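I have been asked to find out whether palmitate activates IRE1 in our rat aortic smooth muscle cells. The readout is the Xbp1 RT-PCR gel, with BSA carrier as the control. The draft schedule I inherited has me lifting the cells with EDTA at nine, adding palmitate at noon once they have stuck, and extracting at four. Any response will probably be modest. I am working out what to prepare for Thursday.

I need to plate on Wednesday morning. Thursday's schedule would harvest seven hours after seeding, and MC3T3-E1 cells splice Xbp1 substantially around six hours from replating alone, settling by 24. EDTA offers no protection, since the response follows spreading. If my cells behave similarly, the BSA wells would reveal that background, but a modest palmitate effect could still vanish into it. I don't know that they do, so I will allow at least 24 hours before dosing and check my controls against a subconfluent dish untouched for two days.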